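A piece of catheter implanted under a mouse's skin becomes plugged with tissue and immune cells. An active antibiotic can then seem useless against the bacteria inside, probably because little drug arrives. Splitting the tubing lengthwise before the experiment can reveal the drug's effect.

Cell biologists can be misled when they separate two cell populations with a fine-pored membrane. Lipid may fail to cross, suggesting that transfer requires contact, although unfiltered medium from the donor cells delivers it. The membrane possibly retains large carriers.

The barriers differ, but in both cases a negative result may only mean that two things never met.

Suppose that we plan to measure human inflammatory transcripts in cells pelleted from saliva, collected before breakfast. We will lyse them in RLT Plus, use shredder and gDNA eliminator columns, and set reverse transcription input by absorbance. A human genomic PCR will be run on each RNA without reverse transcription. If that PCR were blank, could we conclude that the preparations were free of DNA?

We could conclude only that human DNA was undetectable. Saliva is rich in bacteria, whose walls may separate their DNA from the eliminator much as plugged tubing separates microbes from a drug. The human primers would never report it. Such carryover occurs in sputum, probably because bacteria survive the lysis buffer, and should be suspected in saliva. It would make the RNA seem more concentrated than it is.

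A culture membrane can be left out, but a wall must be broken, and before the cleanup. Divide several samples into paired aliquots of about a million cells. Vortex one of each pair in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, spin at 12,000 × g for 1 minute, and load the eliminator. In sputum this avoids repeated DNase treatment and the degradation it brings. Compare the pairs by universal bacterial PCR without reverse transcription, including a water control. If the method transfers to saliva, the band should disappear only with beads.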